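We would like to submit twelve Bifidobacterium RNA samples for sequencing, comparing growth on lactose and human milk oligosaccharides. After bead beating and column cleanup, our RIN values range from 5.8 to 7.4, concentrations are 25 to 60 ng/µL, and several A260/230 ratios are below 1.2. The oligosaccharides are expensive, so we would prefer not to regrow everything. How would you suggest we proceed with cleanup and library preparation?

I would clean up all twelve and proceed with rRNA depletion and stranded libraries, without regrowing yet. RINs of 5.8 to 7.4 are usually workable for bacterial expression studies, and the low A260/230 is most likely guanidine or carbohydrate carryover, exaggerated by dilute RNA.

1. Ask the facility for its input requirements and quantify by Qubit. Aim to have at least 100 ng per sample after cleanup, and preferably 200 to 500 ng, allowing for losses of 20 to 30%.

2. Treat with DNase in solution, typically for 20 to 30 minutes at 37 °C, since bead beating releases plenty of DNA and on-column digestion often leaves some.

3. Use a small-elution RNA cleanup column with an extra ethanol-based wash and a dry spin, eluting in 15 to 20 µL. RNA-grade magnetic beads at 1.8 volumes are a good alternative if carryover persists. Try your most plentiful sample first.

4. Recheck the concentrations and traces, and test for DNA by qPCR without reverse transcriptase. Distinct 16S and 23S peaks matter more than the exact RIN. If A260/230 stays low, check for inhibition with an RT-qPCR dilution series before sacrificing more RNA to cleanup.

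5. Request bacterial rRNA depletion with probes confirmed to cover Bifidobacterium, as generic panels can perform poorly. Avoid poly(A) selection. Prepare all libraries together with equal input and random priming, shortening fragmentation as the kit advises for partly degraded RNA.

6. Aim for about 10 million non-rRNA reads per sample. A shallow initial run will reveal poor depletion before you pay for full depth.

Before submitting, check whether the lower RINs cluster in one growth condition, because degradation could then mimic differential expression. If they are spread across both, carry on and look for a RIN effect in the PCA. I would replace only samples that have lost their rRNA peaks or fail library preparation, using 2 to 5 mL mid-log cultures with RNA stabilizer and matching lactose controls.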